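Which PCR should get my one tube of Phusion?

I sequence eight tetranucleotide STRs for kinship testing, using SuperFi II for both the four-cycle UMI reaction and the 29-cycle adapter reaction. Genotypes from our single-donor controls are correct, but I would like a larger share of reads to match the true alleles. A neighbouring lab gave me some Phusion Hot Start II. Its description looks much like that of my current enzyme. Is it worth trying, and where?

The natural first move is to put it in the 29-cycle reaction, where most of the copying happens. Try it in the UMI reaction instead.

Many of your mismatched reads are probably stutter from strand slippage. Moving from SuperFi II to Phusion for barcoding may roughly halve that, even in raw reads, whereas the adapter swap tends to help less. Both enzymes proofread and have a DNA-binding domain, so their descriptions would never reveal this, and the reason for the difference is unknown. Nor will consensus even things out. It reduces stutter about threefold for either enzyme, but a slip made early can become its family's majority sequence.

Here is how to check.

1. Assemble 10 µL reactions containing 1 ng control DNA, 0.1 U Phusion in its own buffer, 40–100 nM of each primer, 0.2 mM dNTPs, 2.5 mM MgCl₂ and 0.5 M L-carnitine. Anneal near 59 °C for six minutes in each of four cycles.
2. Barcode the same controls with SuperFi II alongside, and leave SuperFi II in every adapter reaction.
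3. Confirm that a useful fraction of reads maps to the STRs under these lean conditions.
4. Work out three proportions per locus by dividing n−1 reads, n+1 reads and other wrong reads by the total assigned there.
5. Collapse families having at least three reads, and compute those proportions again.
6. Look inside the families that gave a wrong answer. Complete absence of the true allele suggests a barcoding error.
7. Keep the better barcoding enzyme, then explore adapter enzymes for a smaller further gain.
8. Redo your stutter cutoffs for the final combination and whenever an enzyme or lot changes.

This advantage has not been established across many panels. Your repeats, cycling or SuperFi II lot could shift it, which is why the side-by-side run matters.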